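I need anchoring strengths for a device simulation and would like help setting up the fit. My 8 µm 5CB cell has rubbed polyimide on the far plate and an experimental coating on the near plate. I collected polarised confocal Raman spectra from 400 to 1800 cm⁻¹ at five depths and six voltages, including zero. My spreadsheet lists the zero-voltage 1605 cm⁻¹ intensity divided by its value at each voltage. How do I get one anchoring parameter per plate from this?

Rebuild the spreadsheet before fitting. As the director tilts, the refractive index changes and the microscope samples a displaced, distorted volume. Your ratios therefore contain an optical term that depends on both depth and voltage. The fit would absorb it into the anchoring parameters and could make similar coatings look very different.

Return to the spectra and integrate the 625 cm⁻¹ band, N, along with the 1605 cm⁻¹ band, S. Make sure N is independent of polarisation angle in an evenly aligned, untwisted cell. Then replace every entry with R(z,V) = [S(z,0)/N(z,0)]/[S(z,V)/N(z,V)]. Use each spectrum's own N, because a single correction factor will not serve all depths and voltages.

Fit your director model to R, averaging the predicted signals over your depth resolution and including the noise in N in the weights. Use zero-voltage S/N to assess the initial order near each plate.

Finally, test whether one shared anchoring value fits equally well. If so, these data do not distinguish the coatings. Normalising cannot recover a thin surface layer, so you may obtain only bounds.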